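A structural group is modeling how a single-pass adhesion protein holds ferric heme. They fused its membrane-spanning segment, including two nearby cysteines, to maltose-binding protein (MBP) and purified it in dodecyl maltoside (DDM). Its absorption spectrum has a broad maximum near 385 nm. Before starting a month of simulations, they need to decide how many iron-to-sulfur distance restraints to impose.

Work backward from the signal. The Soret band reflects the iron's ligands in the cuvette. Two thiolates give peaks near 370 and 450 nm, whereas one gives a single peak at 370–385 nm, much like free hemin. Which cysteines reach the iron depends on protein packing, which can depend on the surrounding micelle. Detergent can therefore cost the iron a ligand without releasing the heme. It follows that this spectrum cannot distinguish a one-thiolate site from a disrupted two-thiolate site.

To separate them, hold the protein constant and vary the detergent:

1. Extract half the membranes with 1% fresh Triton X-100 and half with 2% DDM for an hour at 4°C.
2. Clarify, then purify on amylose in 0.1% Triton or 0.2% DDM, using tighter-binding MBP.
3. Scan against matching elution buffers.
4. If only one preserves the split band, compare wild type and cysteine mutants in that detergent, and confirm thiolate ligation by electron paramagnetic resonance.

Evidence for this effect is limited, so the samples may agree. If they differ, simulate both restraint sets, since neither spectrum establishes native coordination.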